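Alter the detail by which a thing is recognised, and it can seem to have gone. I met this twice in today's reading.

Software identifies peptides crosslinked to RNA from the masses it is told to expect. An additional phosphate, possibly left when a two-nucleotide remnant breaks down, can put the most abundant class outside the search altogether.

An antibody raised against a protein's last few dozen residues can miss that protein once a tag extends it, perhaps because binding needs the original end. The mechanisms differ, but both turn modification into apparent disappearance.

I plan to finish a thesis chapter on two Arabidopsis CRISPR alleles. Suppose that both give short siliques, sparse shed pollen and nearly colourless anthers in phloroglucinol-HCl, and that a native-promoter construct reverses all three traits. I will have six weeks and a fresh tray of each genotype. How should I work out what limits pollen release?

My stain also depends on a detail, and would miss material without it. Coniferaldehyde residues correspond to the expected mass or the original protein end, and lignin poor in them to the overlooked variant. I risk underestimating lignin and building the chapter around sealed anthers.

What the analogies can't tell me is that nearly colourless anthers can keep their lignin autofluorescence and open as usual, while most pollen dies inside. Changed composition probably explains the colour, though evidence is limited. So a second detector, which would fix the blot, does only half my job.

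I'll image autofluorescence with 405 nm excitation, but also look directly at opening and contents, using at least three plants per allele and wild type. Sections from stages 11 to 13 should show whether the stomium opens by 13 and when grains disappear. Alexander staining of intact anthers should separate purple grains from aborted green shells. Despite the rescue, I won't write "likely impairs dehiscence" unless I see pollen held in anthers that open late or never.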